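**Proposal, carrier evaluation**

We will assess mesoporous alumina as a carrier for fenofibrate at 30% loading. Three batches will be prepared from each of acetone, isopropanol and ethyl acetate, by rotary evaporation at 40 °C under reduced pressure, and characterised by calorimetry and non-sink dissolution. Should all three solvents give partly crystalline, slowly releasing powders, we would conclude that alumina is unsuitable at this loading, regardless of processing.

**Reviewer's comment**

The design varies the liquid but fixes the temperature at which the solute passes from that liquid to the carrier. Most solutes are less soluble in the cold, whichever solvent holds them. Cool evaporation therefore brings saturation forward, and probably allows crystals to form ahead of adsorption. Several solvents can then fail for one shared reason.

All nine batches would carry this possible handicap. Their agreement would look like strong evidence against alumina, and we might discard a useful carrier. I don't know that alumina behaves this way, as the effect is documented for just one silica, but "regardless of processing" would not follow.

On that silica, fenofibrate releases markedly faster when the solvent is removed at its atmospheric boiling point than at 40 °C under vacuum, and temperature matters more than the choice among these solvents. Please add an ethyl acetate arm, still at 30%, rotated at about 50 rpm and boiled at 77 °C with the system vented. Vacuum should begin only when no liquid is visible, and run below 10 mbar for 30 minutes. Add diffraction to catch traces that calorimetry misses. If cool processing is responsible, this arm should be less crystalline and faster. Only if it also fails should we try a lower loading.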